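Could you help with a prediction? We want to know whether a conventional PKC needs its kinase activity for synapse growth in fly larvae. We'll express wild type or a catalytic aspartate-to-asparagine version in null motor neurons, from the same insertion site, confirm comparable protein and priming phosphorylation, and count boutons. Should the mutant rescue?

It depends on more than you intend, because you're asking a single edit to isolate one job in a protein whose jobs are physically linked. Large deletions show the danger: they can disable an untouched segment next door, possibly by reshaping it, so the wrong region gets the credit. Your mutant might similarly spoil partner binding, and fail even if catalysis is dispensable.

A primed kinase-dead protein can have other defects, so one failure won't answer your question. Mammalian PKCα D463N binds ATP over 1,000-fold more weakly than wild type and can misbehave in cells, whereas inactive D463H resembles or outdoes wild type. The evidence across labs is mixed, and flies need their own check. Compare at least two inactive substitutions, titrate their ATP affinities, and rely most on whichever retains normal regulation.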